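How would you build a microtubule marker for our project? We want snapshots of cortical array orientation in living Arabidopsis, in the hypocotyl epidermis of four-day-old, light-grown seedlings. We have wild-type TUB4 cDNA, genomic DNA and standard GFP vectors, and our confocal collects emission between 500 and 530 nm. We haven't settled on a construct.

Chlorophyll fluorescence is the familiar nuisance in green tissue, but your emission window excludes nearly all of it. With any tagged subunit, I also ask whether the cells of interest will polymerise it, since otherwise they just fill with diffuse light. Wild-type GFP-TUB4 has that trouble in roots, where replacing Thr166 with alanine overcomes it, probably by preventing phosphorylation.

That failure belongs to root cells, however, and the hypocotyl is shoot tissue, where the wild-type fusion does label microtubules, though over some cytosolic background. You have no need of the substitution.

Use the conventional design. Fuse GFP to the N-terminus of your full-length wild-type cDNA, drive it with about 1.5 kb of TUB4 promoter, select lines as usual, and take your snapshots.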